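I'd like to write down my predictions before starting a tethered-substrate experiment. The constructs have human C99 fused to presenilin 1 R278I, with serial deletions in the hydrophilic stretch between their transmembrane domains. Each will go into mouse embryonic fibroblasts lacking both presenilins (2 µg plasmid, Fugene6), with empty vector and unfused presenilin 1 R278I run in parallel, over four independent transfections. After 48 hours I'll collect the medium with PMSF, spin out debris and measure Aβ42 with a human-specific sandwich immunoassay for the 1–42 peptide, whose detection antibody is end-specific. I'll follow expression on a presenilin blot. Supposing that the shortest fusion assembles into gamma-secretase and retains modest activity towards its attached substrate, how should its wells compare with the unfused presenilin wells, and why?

Let's start with what each well can make. Unfused R278I supplies presenilin but no human substrate, and any peptide cut from the fibroblasts' own APP has the mouse sequence, which our assay discriminates against. The fusion brings human C99 with it, so only those wells have a source of human Aβ42.

Could an awkward, shortened fusion simply be degraded into something that registers? Some of it probably will be degraded, but a fragment has to carry the human amino-terminal epitope, end precisely at residue 42 and reach the medium. That residue lies within the membrane-spanning segment, and general proteolysis is unlikely to produce much intact peptide with that end. A gamma-secretase inhibitor well would confirm this, but we shouldn't expect breakdown to explain the signal.

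Next we have the handling. Fugene6 may stress the cells, but it is in the controls too and creates no human epitope. PMSF and its solvent should do little to the antibodies at normal dilution. It is short-lived in water and spares metalloproteases, so we keep the medium cold. The spin removes membrane debris carrying uncleaved fusion while leaving soluble peptide behind, and the tubes may adsorb a little. Those losses would trim a signal, but would have to be nearly complete to erase it.

The mutation itself matters for the size of the effect. R278I impairs trimming and favours Aβ43, which an end-specific 42 antibody will largely miss. We may therefore underestimate total cleavage, but a shift towards 43 need not abolish 42.

So we predict that the shortest fusion gives a modest Aβ42 signal above the unfused R278I wells, which should sit at background with empty vector. The difference arises because the fusion supplies a cleavable human substrate, and it doesn't show that tethering makes presenilin more active.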